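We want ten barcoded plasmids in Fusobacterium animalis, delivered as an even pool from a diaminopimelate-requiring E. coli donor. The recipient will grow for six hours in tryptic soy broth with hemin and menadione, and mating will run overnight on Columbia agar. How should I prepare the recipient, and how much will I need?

You need many separate successes from a rare event, so preparation and cell number decide whether the set is complete. Preparation can't safely be chosen by habit, because bacteria differ in which stress helps them accept plasmids. Here, the familiar 42°C for 15 minutes would probably leave you near the untreated 10^-8 to 10^-7 transconjugants per recipient, and a small mating would lose barcodes.

Harvest at 3,500 × g for five minutes, wash, and hold the recipient in 12% ethanol for 15 minutes. Wash again before it meets the donor. The gain is about fourfold, for unknown reasons, and is established in only one strain, so first compare ethanol, heat and no treatment by total colonies.

Ten barcodes require about 53 independent transconjugants for 95% confidence of getting them all. Budget five billion recipients to cover the low end, and treat any ethanol gain as your margin.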